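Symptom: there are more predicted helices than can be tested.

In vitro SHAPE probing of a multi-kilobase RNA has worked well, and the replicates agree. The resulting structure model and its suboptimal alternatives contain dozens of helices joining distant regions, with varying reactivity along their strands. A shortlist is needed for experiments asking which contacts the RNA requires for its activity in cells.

A quick shortlist of the least reactive helices would favor whatever dominates after refolding and could omit contacts that cells require. Pairings that need proteins or form briefly may be reactive in the tube, so the restraints penalize them. Extra sampling and slight parameter adjustments may leave them hidden.

To fix this, run a second fold with SHAPE switched off. In both runs, use the entire sequence, remove the distance limit, sample suboptimal structures and force nothing unverified. Divide your tests among shared, SHAPE-only and thermodynamics-only helices, taking the most probable in each class without averaging across runs. Above all, do not drop a thermodynamics-only helix because one side is reactive or sits in a local hairpin. Reprobing that sample cannot rule it out.

For each choice, assay two disruptive mutants and the compensatory double, all relative to wild type. Look for a double clearly above both singles and their product.

Support for this remedy is slim, so track rescues by class. Absence from both folds does not disprove a contact.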